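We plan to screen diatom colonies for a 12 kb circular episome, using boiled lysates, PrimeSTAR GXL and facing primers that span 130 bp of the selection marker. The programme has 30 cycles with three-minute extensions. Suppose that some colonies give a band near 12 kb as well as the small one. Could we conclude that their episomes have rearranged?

No. Your primers sit on a closed molecule, where the distance between two sites has more than one value: the direct route, or that route plus a full circuit. A large product can therefore come from an unaltered template, and you could end up rejecting intact episomes.

On 8-11 kb circles, GXL makes both products from such a pair, and the long one amplifies almost as well as with outward primers. Nobody knows why the short one fails to swamp it. Your circle is a little larger, so treat this explanation as a suspicion.

Run the same PCR on purified, verified episome, then gel-purify and sequence a colony's upper band. It should be about 12.13 kb, comprising one complete episome with the 130 bp repeated at its ends and each primer site present internally. That would argue against rearrangement, although tandem integrated copies would give the same product.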